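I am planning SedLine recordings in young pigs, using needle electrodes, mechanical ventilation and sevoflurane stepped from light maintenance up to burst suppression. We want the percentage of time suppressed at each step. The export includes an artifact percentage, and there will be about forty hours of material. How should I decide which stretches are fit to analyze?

Your screening has to work on records whose correct appearance is almost nothing. Automatic quality checks may struggle there, possibly because background noise is most of what remains. If rejection becomes likelier as the true signal shrinks, the retained data will look more active than the subject was.

In your pigs, a simple artifact cutoff might remove the deepest periods and make sevoflurane seem less suppressive than it is. That is only a suspicion, carried over from dogs. In them, SedLine sometimes calls heavy suppression artifact without movement, notably under sevoflurane, yet can also show little artifact during profound suppression.

Settle it with a pilot before fixing any rule. Save raw EEG, suppression ratio, muscle activity and artifact on one time base, and note impedance. Take a pig into suppression, then lighten anesthesia with the electrodes undisturbed. If flatness is being flagged, the flags should recede as continuous activity resumes. Also calculate 100 × suppressed time / total time from the raw trace, in flagged and unflagged stretches, and compare it with the monitor's ratio.

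For the main analysis, inspect whatever is flagged. Discard it for movement or poor contact, but retain flat stretches with quiet muscles and sound impedance. Report how much each step loses, and give the results with and without those exclusions.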